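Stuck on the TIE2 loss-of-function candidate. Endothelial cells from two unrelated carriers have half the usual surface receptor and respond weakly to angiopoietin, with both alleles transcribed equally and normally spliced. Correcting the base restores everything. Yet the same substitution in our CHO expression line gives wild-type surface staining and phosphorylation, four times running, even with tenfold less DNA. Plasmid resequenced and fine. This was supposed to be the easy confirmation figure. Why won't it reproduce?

Your CHO system is probably masking a real folding or trafficking defect, given that correction rescues the carriers' cells. CHO may handle the mutant more permissively, and less DNA can still leave each transfected cell overexpressing. Alternatively, the defect needs endothelial partners such as TIE1 or VE-PTP.

Express wild type and mutant at near-endogenous levels in TIE2-depleted endothelial cells, using lentivirus at an MOI below 0.3 and a weak promoter. Measure surface staining and phosphorylation after 15 minutes of angiopoietin-1. Run CHO alongside: a defect in both implicates dose, while an endothelial-only defect implicates cell context.

If neither shows it, knock the variant into control endothelial cells. Your carrier versus corrected comparison already makes the stronger confirmation figure, with CHO reported alongside.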